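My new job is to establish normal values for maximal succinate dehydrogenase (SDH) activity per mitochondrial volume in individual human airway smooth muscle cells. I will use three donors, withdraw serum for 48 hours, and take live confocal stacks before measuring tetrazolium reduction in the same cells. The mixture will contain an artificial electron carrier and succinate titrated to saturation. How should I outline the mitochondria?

Substrate shortage would be most people's first worry, but the titration disposes of it. What bothers me is that every "normal" value will come from machinery with a marker already in it. If marking slows the machinery, I get consistent numbers for an altered state. The DNA label EdU does this in a yeast chromatin mutant, hindering the replication that it is supposed to trace, and nobody knows why.

For me the tempting marker is MitoTracker Green, and my whole reference range would sit too low. In these cells, an ordinary 200 nM for 15 minutes depresses SDH activity despite extensive washing. Bypassing the respiratory chain with the carrier is no protection.

So I'll use matrix-targeted GFP, which causes no detectable loss. I'll transduce for 24 hours at 37 °C, wash, and then start the serum withdrawal, expecting about 60% of cells to be labelled. I'll check rates against unlabelled sisters, with 20–30 cells per group. All three donors get GFP, and my table must say so, because its volume densities run above MitoTracker's.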